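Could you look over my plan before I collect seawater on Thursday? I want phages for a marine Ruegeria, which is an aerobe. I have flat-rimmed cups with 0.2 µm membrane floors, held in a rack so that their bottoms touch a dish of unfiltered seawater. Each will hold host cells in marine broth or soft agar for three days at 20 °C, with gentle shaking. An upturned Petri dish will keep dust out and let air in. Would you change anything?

Close each cup with adhesive PCR film, stuck firmly around the whole rim without stressing the membrane. Then lid the seawater dish and wrap its joint with Parafilm. The seawater will not reliably refill loosely covered cups, so your arrangement risks weak broth titres and nothing from agar. Phages cross into closed cups, and aerobic hosts can still support enrichment. I cannot vouch for your particular strain, so first confirm that it grows sealed, that volumes hold, and, if you can borrow a known phage, that it amplifies from spiked seawater.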